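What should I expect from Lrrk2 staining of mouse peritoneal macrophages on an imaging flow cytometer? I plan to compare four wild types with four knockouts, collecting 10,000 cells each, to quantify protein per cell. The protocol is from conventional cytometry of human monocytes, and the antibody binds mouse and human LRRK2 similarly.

Best answer: Most people would question cross-reactivity, but your antibody's similar binding covers that.

Look instead at the change of target under unchanged conditions. What comfortably reveals one system can leave another below threshold. The membrane-linking complex CORVET, for instance, seems dead on vesicles suited to its relative HOPS, because it needs far more of one lipid.

For LRRK2, the known difference is abundance, with cultured mouse macrophages at about one-fifth of human levels. This probably accounts for wild types overlapping knockouts in conventional flow. I'd suspect the same with your cells and instrument, and you could mistake it for absent protein or a bad clone.

Before trying other antibodies, add BAC transgenics overexpressing normal mouse Lrrk2 from its native promoter (JAX 012466), which lifts macrophages to roughly the human amount. Stain them with littermates and knockouts. If only transgenics resolve, native protein is below your limit, so quantify transgenic minus knockout medians and report overexpression. If nothing resolves, revisit the staining. Use an immunoblot if you need endogenous levels.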